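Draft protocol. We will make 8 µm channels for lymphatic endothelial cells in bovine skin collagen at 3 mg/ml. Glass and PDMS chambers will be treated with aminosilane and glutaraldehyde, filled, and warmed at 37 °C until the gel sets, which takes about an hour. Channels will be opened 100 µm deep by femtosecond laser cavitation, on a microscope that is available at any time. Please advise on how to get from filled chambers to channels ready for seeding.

Comments. Detachment from the chamber walls is the usual fear, but your surface treatment deals with that.

I would look harder at the fact that each opening is made by a temporary support, a bubble, and must then stand without it. A network can look solid before it can hold such a shape, probably because the links within it are still forming. The opening then lasts only as long as the gas.

This happens in rat-tail collagen at 4 mg/ml, where channels close in freshly set gel but stay open in day-old gel. The evidence is qualitative, and for your bovine preparation it is only grounds for suspicion. If yours behaves similarly, writing at the end of that first hour would give convincing pictures of gas-filled channels that are gone when the cells need them.

Do not take setting as the signal to write. Establish the wait as follows.

1. Prepare hydrated gels from one lot, aged for about 1, 6, 24 and 48 hours. Treat 24 hours as the provisional choice.
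2. Write identical channels in each, 100 µm deep, at a dose that causes cavitation.
3. Let all bubbles clear, which can take two hours.
4. Measure the lumens by confocal reflectance and perfuse 0.5 µm fluorescent beads.
5. Adopt the earliest age that reliably passes beads, and calibrate the final dose at that age.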